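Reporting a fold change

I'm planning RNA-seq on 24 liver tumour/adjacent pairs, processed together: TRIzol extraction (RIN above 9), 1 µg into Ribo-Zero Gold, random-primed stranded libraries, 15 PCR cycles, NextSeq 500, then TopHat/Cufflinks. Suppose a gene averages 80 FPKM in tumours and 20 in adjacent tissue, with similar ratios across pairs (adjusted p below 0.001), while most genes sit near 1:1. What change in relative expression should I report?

Ribosomal depletion and FPKM quantification work best on intact RNA from well-annotated mammalian genomes. They rely on probes matching the ribosomal RNA, on comparable RNA quality between groups, and on broadly comparable transcript composition. These liver samples meet the first two conditions: RIN is above 9, and Ribo-Zero Gold removes both cytoplasmic and mitochondrial ribosomal RNA, which suits a tissue rich in mitochondria.

Composition deserves a closer look. Liver devotes a large share of its messenger RNA to albumin and other secreted proteins, and tumours may lose some of that output, raising every other gene's FPKM. To create a fourfold rise, however, the lost transcripts would have to account for roughly three quarters of the original counted fragments, and most other genes would rise together. Most sit near 1:1, which excludes a distortion of that size.

Random priming, 15 PCR cycles and read assignment also favour some sequences over others. Here the same gene is compared between samples processed together, so these biases largely cancel in the ratio. For PCR alone to produce the difference, this gene would need roughly 10% more amplification in every cycle, specifically in tumour libraries and consistently across 24 pairs. Nothing in the workflow suggests that, and 20 and 80 FPKM from 1 µg of input are well above the range where sparse sampling destabilizes ratios.

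The result to report is approximately fourfold higher relative expression in tumour than in adjacent tissue, since 80 divided by 20 is 4. This is a log2 fold change of about 2, with adjusted p below 0.001, and it should be accompanied by the confidence interval from the paired analysis.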